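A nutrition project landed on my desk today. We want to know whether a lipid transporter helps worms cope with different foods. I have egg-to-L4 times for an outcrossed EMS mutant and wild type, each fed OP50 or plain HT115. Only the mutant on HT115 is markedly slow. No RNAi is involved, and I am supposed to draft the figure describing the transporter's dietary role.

The entire claim rests on one allele from a mutagenized genome. A second mutation could give this same pattern, as the copper-importer defect in RB2355 is nearly invisible on OP50 and severe on HT115 alone.

Before drafting anything, I will time several outcrossed lines beside wild type and a comparable independent allele on both foods. Bleaching the eggs will keep the HT115 pure, which matters because 1% OP50 can conceal such a delay. I will credit the transporter only if both alleles lag and restoring the gene rescues them.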